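Why might a seizure-prone fly fail to seize? When shocks are delivered at rising voltages, the weak opening ones can apparently suppress the response to later ones, more in some genotypes than others. Depleted synaptic vesicles are a possible reason.

Candida yeast treated with fluconazole and cyclosporin A also stop showing their vulnerability. Numbers drop for a day and rebound by the third, and nobody knows why. Both look tougher after exposure than at its start.

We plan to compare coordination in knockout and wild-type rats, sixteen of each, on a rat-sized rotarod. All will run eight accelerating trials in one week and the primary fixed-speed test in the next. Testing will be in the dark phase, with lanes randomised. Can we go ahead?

Here too the readout follows exposure that could dull sensitivity.

| Case | What comes first | False impression |
|---|---|---|
| Flies | Weak shocks | Seizure resistance |
| Yeast | Days of treatment | No initial killing |
| Rats | Accelerating trials | Normal coordination |

The likely route in rodents is learning, so rest may not undo it. In mice, a few sessions on another protocol, given equally, may hide a deficit at every speed. In rats this is a suspicion.

Run the fixed-speed test first. To check for masking, randomise littermates to training or none, test at one age, and see whether training narrows the genotype gap. Label any null from trained rats as a result in experienced animals.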